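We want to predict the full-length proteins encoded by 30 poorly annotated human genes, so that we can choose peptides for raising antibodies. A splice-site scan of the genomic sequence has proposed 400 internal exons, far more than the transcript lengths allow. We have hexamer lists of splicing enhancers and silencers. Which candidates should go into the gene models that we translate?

Real exons tend to carry more enhancers and fewer silencers than their neighboring introns, whereas most pseudo-exons resemble their surroundings.

A candidate's motif coverage, De, therefore reflects regional composition plus any exon-specific shift. Ranking on De alone confuses the two, admitting ordinary intron from favorable regions and yielding peptides the cell never makes.

The flanks estimate the regional part. Pool 100 intronic nucleotides from each side, skipping the 20 before and 6 after the candidate, since splice signals bias composition. Trim 3 from each exon end for the same reason. Scan the segments separately, counting each covered position once, and call the covered flank fraction Di.

Subtracting Di isolates the shift. Dividing by the larger fraction bounds it between −1 and 1:

Score = (De − Di) / max(De, Di), or zero if both are zero.

Calculate this for each list, favoring positive enhancer scores and negative silencer scores. Silencers gain most from the correction. Antisense Alu copies can mimic real exons, so judge those against Alu pseudo-exons, and confirm junctions before ordering peptides.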